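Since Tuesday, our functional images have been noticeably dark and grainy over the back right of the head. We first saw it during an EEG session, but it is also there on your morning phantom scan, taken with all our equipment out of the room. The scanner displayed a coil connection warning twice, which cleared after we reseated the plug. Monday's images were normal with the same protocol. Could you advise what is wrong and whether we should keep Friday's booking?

This is most likely a failed receive element or faulty connector on our head coil. The phantom result rules out your EEG equipment as ongoing interference, and the warnings point to the connection. Please treat Friday as provisional while we do the following.

1. We'll inspect the plug, pins and cable, then repeat the phantom scan with individual channel images and a noise measurement to find any weak channel.
2. We'll try another coil in the same socket. Clean images implicate the original coil, while a persistent fault suggests the socket or receiver. Either needs the service engineer.

Keep Friday only if phantom SNR returns to baseline without warnings. Otherwise rebook, since switching coils mid-study adds a confound. Please flag everything acquired since Tuesday, as intensity correction cannot restore lost SNR.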